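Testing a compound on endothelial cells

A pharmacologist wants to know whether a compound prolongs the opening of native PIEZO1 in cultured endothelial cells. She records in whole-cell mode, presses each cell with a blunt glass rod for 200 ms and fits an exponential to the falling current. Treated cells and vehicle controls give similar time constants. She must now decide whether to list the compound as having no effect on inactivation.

These recordings cannot justify that listing. A stationary rod fixes displacement, but the cell relaxes, losing much of the force within tens of milliseconds. Channels probably deactivate, meaning that they close as the stimulus fades, so decay can look normal even when inactivation is badly impaired.

A negative result therefore needs cell-attached pressure clamp. Use a high-potassium bath and hold at −60 mV. Apply 500 ms suction steps in 5 mmHg increments to −80 mmHg, each preceded by one second at +5 mmHg. Divide peak by end-of-step current, average three near-saturating pressures, and compare treatments statistically. Impairment lowers this ratio.

Because patches also adapt, measure availability too. Divide the −60 mmHg peak obtained immediately after 500 ms at −20 mmHg by the rested peak. Inactivated channels resist reopening, which lowers the quotient. Call inactivation unchanged only if both measures match vehicle.

The role of deactivation is inferred, and laboratories' results are mixed. Check your own cells by comparing both stimuli on a treatment known to slow inactivation.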